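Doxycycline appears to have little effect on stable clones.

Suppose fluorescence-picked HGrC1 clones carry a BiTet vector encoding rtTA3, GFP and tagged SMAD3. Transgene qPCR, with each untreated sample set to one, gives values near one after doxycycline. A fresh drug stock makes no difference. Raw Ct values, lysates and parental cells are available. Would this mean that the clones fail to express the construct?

A flat ratio can also mean that both samples express it. HGrC1 has a Tet-Off immortalization history, and such clones can be on without added doxycycline. The host's tTA activator is probably responsible, but picking may instead have favored leaky integrants.

Check the baseline first. For each sample, calculate ΔCt as transgene Ct minus reference-gene Ct, and inspect 2^(−ΔCt) without dividing by the untreated value. Include a control without reverse transcriptase to exclude vector DNA. Blot for the tag in untreated, treated and parental lysates. Clear bands in both clone samples, absent from the parent, show that expression was already on. If neither has a band, troubleshoot the construct and the detection.

Before deriving replacements, test the vector in parental cells with and without doxycycline, then check every new clone for basal expression.

If the existing clones are already on, stop using their untreated wells as off controls. For timed induction, try a tTA-free host or cumate control. For sustained SMAD3 expression, keep the clones and compare them with an identically selected GFP-only line.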